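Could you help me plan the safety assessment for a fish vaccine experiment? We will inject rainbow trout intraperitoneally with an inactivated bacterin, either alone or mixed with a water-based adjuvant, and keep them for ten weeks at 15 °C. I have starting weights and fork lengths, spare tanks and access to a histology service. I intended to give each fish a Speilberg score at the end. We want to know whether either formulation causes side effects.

The most important change is to score pigmentation and adhesions separately. The 0–6 Speilberg scale mainly grades adhesions and brings in pigment only at grades 5–6. Trout can develop pigment without adhesions, even after plain bacterin, so affected fish could pass as normal.

1. Add uninjected and buffer-injected controls, since injection itself can cause pigmentation. Keep your antigen-only group and add an oil-adjuvanted benchmark.
2. Sample at about three and ten weeks. Reactions to aqueous formulations may fade, while pigmentation from oil may build.
3. Weigh and measure each fish, and note distension before opening it. Cut along the belly, avoiding the injection site, and record fluid and vaccine residue separately.
4. Assign the Speilberg score. Then give pigmentation and adhesions their own grades of 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Search the fat beneath the injection site, where pigment usually lies.
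5. Fix that site with its fat, plus anterior kidney, spleen, liver and heart, even when they look healthy. Use hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue to show fibrin in red. None of the scores captures fluid or microscopic fibrin.
6. Read the slides against controls from the same date. Unvaccinated trout also show fibrin, melanomacrophages, Mott cells and liver vacuolation, so compare timing, location and frequency.
7. Compare groups on each score within each sampling, using Kruskal–Wallis followed by Dunn's tests. Give affected/examined counts for every finding.
8. Check the condition factor, K = 100 × weight (g) / fork length (cm)³, against your necropsy notes. Fluid can make a fish seem well fed.

The evidence on frequency and timing is thin, so rely on your own controls and sampling dates. Fibrin inside vessels suggests thrombosis, but a vaccine cause remains unproven, and the welfare cost of small pigment spots is unknown.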